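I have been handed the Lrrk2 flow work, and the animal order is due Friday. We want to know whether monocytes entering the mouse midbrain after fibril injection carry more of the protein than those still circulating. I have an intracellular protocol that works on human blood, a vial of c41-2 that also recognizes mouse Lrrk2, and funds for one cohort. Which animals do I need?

Most people would order wild types and knockouts, then swap clones if the peaks overlapped. But cultured mouse macrophages have about fivefold less LRRK2 than human ones, so even a good antibody may show only background. I will order JAX 012466 alongside the knockouts. These BAC transgenics express unmutated mouse Lrrk2 from its own promoter, bringing macrophages near human levels. My readout will be transgenic minus knockout median fluorescence for each population, reported as overexpression. The evidence is thin, so I will check separation in spleen first, including nontransgenic littermates.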